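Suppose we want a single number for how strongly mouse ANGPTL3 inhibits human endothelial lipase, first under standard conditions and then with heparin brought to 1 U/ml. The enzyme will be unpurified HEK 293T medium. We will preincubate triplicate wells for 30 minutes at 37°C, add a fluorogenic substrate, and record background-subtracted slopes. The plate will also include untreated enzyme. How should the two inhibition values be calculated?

A quick division by untreated enzyme can report inhibition where there is none. To see why, build up each reading from its parts.

1. Let A be the starting activity and S the fraction surviving preincubation. Untreated enzyme reads U = A × S.

2. Let ANGPTL3 remove a fraction i of the activity that would otherwise remain. That well reads N = A × S × (1 − i), so i = 1 − N/U.

3. Heparin at 1 U/ml can shorten the half-life by roughly 40%. The cause is unknown, and we need only allow a different surviving fraction, T. Enzyme with heparin reads H = A × T.

4. Let j be the inhibition in heparin. With both additions, the reading is B = A × T × (1 − j).

5. The quick calculation gives 1 − B/U = 1 − (T/S) × (1 − j). This heparin dose blocks ANGPTL3, so set j to zero. We are left with 1 − T/S, which is positive whenever heparin speeds decay.

6. Dividing by H cancels both A and T, giving j = 1 − B/H. The cancellation requires the same heparin concentration and incubation time in both wells. It assumes no particular shape for the decay curve.

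This algebra accounts for decay, but it cannot make the enzyme responsive again. Measuring i therefore requires low carryover. Harvest with 0.1 U/ml heparin and dilute to 0.008 U/ml in the assay. Whether this trace changes S isn't established, so take all wells from one diluted stock, kept cool until the start.

Put all four conditions on the plate, including heparin alone, and warm them for the same 30 minutes. Report 1 − N/U for standard conditions and 1 − B/H for added heparin.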